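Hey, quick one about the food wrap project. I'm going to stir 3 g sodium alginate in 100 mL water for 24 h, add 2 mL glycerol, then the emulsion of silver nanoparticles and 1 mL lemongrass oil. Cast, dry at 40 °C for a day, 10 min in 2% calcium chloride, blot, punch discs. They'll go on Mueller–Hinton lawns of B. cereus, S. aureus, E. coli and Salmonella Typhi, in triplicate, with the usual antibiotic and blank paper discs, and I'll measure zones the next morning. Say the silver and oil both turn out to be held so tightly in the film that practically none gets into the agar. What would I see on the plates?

You'd see no zones around the film discs, with all four lawns growing right up to their edges. A halo forms only when something diffuses into the agar at an inhibitory concentration, so silver and oil that stay in the film can't produce one. The antibiotic discs should give their usual zones for susceptible strains, and the blank paper discs none.

What could undo that is something else leaching out, and the candidates are leftover calcium chloride and glycerol, which a paper blank doesn't control for. But 2% calcium chloride is only about 0.18 M, and a blotted disc carries perhaps a few to ten microlitres, which is quickly diluted into the surrounding agar. That's too little to stop these organisms. Much of the glycerol will wash out in the calcium bath, and it would need to stay at well over several percent in the agar to suppress growth. The crosslinked alginate itself neither diffuses nor has appreciable antibacterial activity.

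You might find thin or absent growth directly under a disc if bacteria touch silver or oil at its surface. Record that separately from a zone, since this assay measures release and a film can act on contact without giving a halo. The discs may also swell a little on the damp agar.

So the obvious expectation holds: lawns up to the film's edge for all four species, recorded as no inhibition zone.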